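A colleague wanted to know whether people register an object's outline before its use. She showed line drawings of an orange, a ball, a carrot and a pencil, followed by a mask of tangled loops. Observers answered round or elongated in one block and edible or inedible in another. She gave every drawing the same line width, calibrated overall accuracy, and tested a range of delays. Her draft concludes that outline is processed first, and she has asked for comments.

Identical settings and a pooled calibration are customary, but they leave individual drawings free to differ in visibility. Loops may hide the orange and ball best. Observers who answer "round" whenever they see nothing would then gain on outline, but not on edibility, which splits that pair. I would ask her to match detection before drawing her conclusion.

1. Run a present/absent pilot with the loop mask and 50% blanks. Interleave the drawings at onset intervals from chance to ceiling, jittering the mask so that overlap offers no reliable cue.
2. Calculate d′ = z(hit rate) − z(false-alarm rate) for every observer, drawing and interval, using the shared blanks, and bootstrap confidence intervals.
3. Compare drawings at intermediate intervals. Above all, check whether the faint ones share an answer in either task.
4. Change individual line widths or contrasts, the mask, or the drawings themselves, and retest. If two equally frequent categories are seen with probabilities a and b, and the first receives a proportion c of guesses, the gain is (c − 0.5)(b − a)/2. This should be small relative to her expected effect.
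5. Repeat both tasks at common intervals off floor and ceiling, with each drawing's settings unchanged between tasks. Include a detection block and examine errors by drawing.

She should then fit each observer with s = 1 − exp(−(interval/α)^β), where s is the probability of seeing a drawing. Predicted accuracy is s + (1 − s)g, with g the task's probability of guessing that drawing's correct answer. Blanks get their own curve for seeing absence. Keeping β common, she should compare one α per drawing against one α per task by AICc. If the drawing model wins, her gap need not reflect processing order.

The guessing account rests on little evidence, and matching remains a proposal. It will not equate the features each task requires, and U-shaped masking would need another curve.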